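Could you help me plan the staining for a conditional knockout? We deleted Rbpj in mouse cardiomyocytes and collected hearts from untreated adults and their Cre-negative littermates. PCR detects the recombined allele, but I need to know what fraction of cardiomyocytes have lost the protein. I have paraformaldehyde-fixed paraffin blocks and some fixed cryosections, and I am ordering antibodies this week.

Your most important decision is the clone. Order a total-RBPJ antibody, such as Cell Signaling's rabbit monoclonal D10A4, also listed as anti-RBPSUH. Rat clone T6709 tracks Notch activation in tissue and barely stains unstressed adult heart, even though the protein is there. Your controls would resemble knockouts, and counting negative nuclei would exaggerate deletion. Do not count on amplification to rescue it.

1. Pair D10A4 with mouse anti-α-actinin, and add wheat germ agglutinin and DAPI to assign nuclei to cells. Rabbit anti-PCM1 would need direct conjugation or validated sequential staining.
2. Give paraffin sections heat retrieval at pH 9. Try the cryosections both with and without retrieval.
3. Block in 5% BSA and apply the primaries overnight at 4°C. Begin with anti-RBPJ at 1:300, moving toward 1:2,000 if you amplify.
4. Incubate with fluorescent or peroxidase-conjugated secondaries for one hour at room temperature.
5. Look for clear nuclear and faint cytoplasmic signal in controls. Non-myocytes should stay positive in knockouts. If controls are blank, verify the clone before adjusting detection.
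6. Adopt the condition that best distinguishes cardiomyocyte nuclei of the two genotypes, and score both groups identically.
7. Calculate protein loss as 1 − (positive fraction of cardiomyocyte nuclei in knockouts ÷ positive fraction in controls).

Should you later use T6709 to assess activation, include injured or Notch-activated tissue as a positive control and stain adjacent sections for total RBPJ.

The evidence for the difference between clones is qualitative and comes mostly from chromogenic staining of mouse heart, with mixed results from other labs. Check it by running both antibodies on neighboring control sections, and give fluorescence on cryosections its own pilot. Do not assume that the same selectivity applies on western blots.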